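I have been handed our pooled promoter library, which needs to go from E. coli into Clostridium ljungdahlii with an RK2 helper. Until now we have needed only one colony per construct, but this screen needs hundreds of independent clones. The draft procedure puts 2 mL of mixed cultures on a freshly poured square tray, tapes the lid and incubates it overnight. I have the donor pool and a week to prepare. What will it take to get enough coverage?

I should run several concentrated matings on thoroughly dried agar, spreading about 100 µL on each plate and letting it dry completely. A library depends on cell contact just as a single construct does. The taped tray would stay wet and cost me clones, probably because the cells remain suspended.

I'll give rich, nonselective 1.5% agar plates two days at 37 °C, inverted and unsealed, and then let them become anaerobic. A quick airing is unlikely to do the job.

At around two transconjugants per million recipients, I also need large pellets. Each plate gets the cells from 40 mL of recipient at OD600 0.2–0.3, plus washed cells from 40 mL of donor pool and 10 mL of helper. They will mate anaerobically at 37 °C for 12–20 hours without tape or bags, before I embed them in selective agarose.

Support for drying is limited, so I cannot assume a yield. I'll pilot equal portions on fresh and dried agar, then use the counts to decide how many plates the library needs.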